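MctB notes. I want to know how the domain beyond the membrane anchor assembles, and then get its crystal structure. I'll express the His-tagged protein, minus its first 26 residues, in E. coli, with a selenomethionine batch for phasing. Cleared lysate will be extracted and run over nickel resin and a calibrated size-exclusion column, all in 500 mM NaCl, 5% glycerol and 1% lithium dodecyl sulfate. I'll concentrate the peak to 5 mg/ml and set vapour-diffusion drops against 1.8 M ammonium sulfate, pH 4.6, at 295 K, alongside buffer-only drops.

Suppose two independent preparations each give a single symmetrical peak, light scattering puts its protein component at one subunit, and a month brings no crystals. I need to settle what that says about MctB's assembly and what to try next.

Let's start with what reaches the detector. Our protein has been in 1% lithium dodecyl sulfate since extraction. That is about 35 mM of essentially the same denaturant as SDS, far above its critical micelle concentration in this salt. Most assemblies would dissociate, and much of the tertiary structure would probably go too. A single subunit in a micelle gives a symmetrical peak very reproducibly.

Does calibration rescue us? Column standards are compact proteins, whereas our sample is a protein-detergent complex, and running both in detergent would not distort them equally. Light scattering can correct for bound detergent, so we can believe the monomer mass, but it cannot tell us what existed before extraction.

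The drops inherit the problem. Concentrating the protein can also concentrate micelles, so buffer-only drops may not even match its detergent content. A month without crystals is common for folded proteins too, and says nothing about assembly.

We should conclude only that truncated MctB is monomeric in dodecyl sulfate, probably because the detergent has disrupted it. With the anchor removed, we should first purify afresh from the soluble fraction without detergent, using a mild one such as dodecyl maltoside only if necessary. We then check folding by circular dichroism and a cooperative melt, and repeat light scattering at several concentrations. Adding dodecyl sulfate back to an aliquot tests whether it dissociates an oligomer. Once we have folded, homogeneous material, we can screen crystallization broadly and then make the selenomethionine batch.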